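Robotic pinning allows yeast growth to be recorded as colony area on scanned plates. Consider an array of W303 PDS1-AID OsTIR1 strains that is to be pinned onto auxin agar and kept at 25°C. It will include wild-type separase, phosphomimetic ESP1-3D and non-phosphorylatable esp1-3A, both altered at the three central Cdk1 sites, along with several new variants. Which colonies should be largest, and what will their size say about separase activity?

The usual forecast treats depleted cells as securin nulls, assumes that they lack nuclear separase, and awards the largest colonies to the most active enzyme. That gets the direction backwards. These cells grow poorly on auxin because separase is too active, whether a scanner or an eye judges the growth.

Expect ESP1-3D colonies to be smaller than the wild-type ESP1 controls. Expect esp1-3A colonies to be larger, although the recovery is partial and does not occur if CDC55 is deleted. A pds1Δ strain is a poor guide, since both alleles harm it. The way securin is removed is a likely but unproven reason for that difference, as the tag, OsTIR1, auxin and growth history also differ.

The new variants need not behave like this pair, so build a reference into the array.

1. Transform the degron strain with a centromeric wild-type ESP1 plasmid and, separately, with empty vector.
2. Supply each variant in the same way as its wild-type control, in the same degron background.
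3. Include a known mild esp1 hypomorph if one is available, because extra ESP1 reveals only the effect of more activity.
4. Grow the strains under plasmid selection and pin them onto plates with and without 500 µM indole-3-acetic acid at 25°C. Spot ten-fold dilutions of the controls on the same media.
5. Compare extra ESP1 with empty vector before examining any variant.

If extra ESP1 enlarges the colonies on auxin, the strain appears to have too little separase, and the excess-activity reading does not apply. If it changes nothing, report areas without assigning a direction. Area is in any case indirect evidence, since altered localization or binding could produce the same growth.

When extra ESP1 shrinks colonies only on auxin, label variants larger than their wild-type control as probably less active, and smaller ones as probably more active.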